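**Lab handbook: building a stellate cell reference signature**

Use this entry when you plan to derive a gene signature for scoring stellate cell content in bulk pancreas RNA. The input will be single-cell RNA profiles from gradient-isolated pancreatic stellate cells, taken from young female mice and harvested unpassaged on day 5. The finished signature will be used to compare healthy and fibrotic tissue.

The usual approach is to discard epithelial and immune cells and average the remaining Pdgfra-expressing cells, but that builds mesothelial genes into the signature. These cultures contain mesothelium, which expresses Pdgfra, Pdpn and Fabp4 RNA and generally lacks EPCAM and CD45. Your tissue scores would then partly reflect how much organ surface each sample includes.

1. Cluster the cells and compare Msln and Upk1b with Sca1 (Ly6a) and Dpt. This step matters most, because the first pair identifies mesothelium and the second identifies fibroblasts.
2. Fix a sister slide on harvest day and stain for GPM6A and SCA1, including a mesothelial positive control. Counting both against all nuclei gives an independent measure of the mixture you sequenced.
3. When sorting new material, take retinoid-positive, F4/80-negative, SCA1-positive cells, because SCA1 selects against mesothelium. Record which samples were sorted, as the procedure may activate them.
4. Derive the signature from the Sca1 and Dpt population only. Drop genes expressed comparably in the mesothelial cluster, since they cannot distinguish the two, and score your tissues with the remaining list.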